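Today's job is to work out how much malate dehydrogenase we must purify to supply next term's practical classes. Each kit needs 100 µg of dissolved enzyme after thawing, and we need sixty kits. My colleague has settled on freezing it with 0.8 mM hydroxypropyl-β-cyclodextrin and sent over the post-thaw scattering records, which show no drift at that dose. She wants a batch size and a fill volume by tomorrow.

Six milligrams would suffice only at complete recovery, which nobody has measured. Aggregates formed in the freezer can simply stop growing, leaving driftless records with almost nothing dissolved. A dose this low helps certain proteins and barely rescues others.

I'll thaw and centrifuge a vial, then divide its supernatant's protein absorbance by that of never-frozen enzyme. That ratio, A/A₀, makes the minimum batch 6 mg divided by A/A₀, and the fill scales likewise. If loss is appreciable, I'll first retest doses up to about 100 mM, seeking one where nothing sediments. Activity needs its own assay.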